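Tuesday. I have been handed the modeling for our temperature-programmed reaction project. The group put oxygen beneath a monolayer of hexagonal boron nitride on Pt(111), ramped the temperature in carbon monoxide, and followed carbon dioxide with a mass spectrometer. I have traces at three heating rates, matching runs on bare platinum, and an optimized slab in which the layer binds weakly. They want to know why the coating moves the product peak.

The usual first move would be to freeze the boron nitride and find the oxidation barrier underneath. But the layer then couldn't lift over CO, so I would probably overestimate repulsion. I would also be assuming a lateral alignment nobody has measured. Alignment can be worth something like 0.7 eV in a barrier, although I don't know its effect for this material.

Simply releasing everything has its own problem. My periodic sheet could glide for every intermediate, while the real one may be anchored elsewhere. I need both limits.

I'll derive all states from the optimized slab, with adsorbates and top platinum layers free. Set A gets a fully mobile sheet, and I'll log how far it travels. Set B keeps every sheet atom's original x and y, with z free. Each gets its own nudged elastic bands at the coverages relevant during the ramp, as does bare platinum. No energy from A gets subtracted from one in B.

How does CO get in? Intact boron nitride is essentially impermeable to it, so I need plausible edge or defect paths for entry and for carbon dioxide escape, in both sets. Endpoints would hide those barriers. I'll use the top of each path as its transition state.

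Then I'll apply k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and integrate two separate kinetic models over the ramp. Scaling each forward and reverse pair together will show which steps move the peak. If entry sets it, disagreement over oxidation may not matter. I'll also estimate retained product as formation rate per site over escape constant, since late escape could resemble slow chemistry.

Last, I'll compare rates and apparent activation energies with the traces, without expecting accurate absolute rates. Whatever holds in A and B becomes a conclusion. Everything else becomes a range.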